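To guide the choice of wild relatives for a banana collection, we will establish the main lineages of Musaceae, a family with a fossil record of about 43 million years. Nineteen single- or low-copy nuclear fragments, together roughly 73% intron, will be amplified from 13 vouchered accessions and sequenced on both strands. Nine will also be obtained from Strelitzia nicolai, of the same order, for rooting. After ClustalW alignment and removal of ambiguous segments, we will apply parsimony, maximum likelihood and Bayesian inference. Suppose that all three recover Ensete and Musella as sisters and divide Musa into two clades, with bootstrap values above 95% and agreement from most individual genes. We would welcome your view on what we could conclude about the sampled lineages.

With so much intron sequence, it is worth asking whether repeated substitutions have erased the historical signal. That becomes serious as distances approach one substitution per site. At a rough neutral rate of two to five substitutions per thousand sites per million years, lineages separated for 43 million years would differ by about 0.2 to 0.4 substitutions per site, and most of your pairs should be closer. Fossils give only a minimum age, but there is room to spare, and likelihood models correct this level of repeated change. Chance similarity would also be unlikely to produce the same groups across most genes.

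Strelitzia differs from your other samples in being more distant and lacking ten fragments. Errors on its long branch would not necessarily cancel across methods, since all three use the same alignment. However, this chiefly affects the root, and nine fragments should supply substantial signal. To overturn your groups, the root would have to move inside one of them, which is unlikely given the agreement among genes. Only those nine gene trees can corroborate its position.

You could therefore conclude that your accessions comprise three well-supported main lineages: Ensete plus Musella, and two clades of Musa, with Ensete and Musella each other's closest sampled relatives. For the collection, represent both Musa clades and both smaller genera, adding depth in the clade containing the cultivated bananas' progenitors if breeding is the priority. Unsampled species would still need placing, and the tree alone does not establish crossability.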